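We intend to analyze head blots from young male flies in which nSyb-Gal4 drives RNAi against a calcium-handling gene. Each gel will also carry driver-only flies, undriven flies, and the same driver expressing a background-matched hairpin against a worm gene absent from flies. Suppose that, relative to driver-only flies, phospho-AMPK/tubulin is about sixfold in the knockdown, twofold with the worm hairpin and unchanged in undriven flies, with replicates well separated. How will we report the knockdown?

We will report the increase as probably specific to the calcium-handling gene.

A rise in this preparation is ambiguous when its only references are flies that express no hairpin. With nSyb-Gal4, hairpin expression raises male head phospho-AMPK around two- to threefold without any intended target, and driver-only or undriven flies cannot reveal that contribution.

Our design already measures it. The worm hairpin has no fly target, uses the same driver, shares the knockdown's background and runs on the same gels. Whatever produces its twofold rise, the knockdown stands well above it.

The analysis will therefore proceed as planned. We will normalize each phospho-AMPK band to tubulin, treat independent head collections as replicates, and compare the knockdown directly with the worm-hairpin group, accounting for gel. On the supposed values, the effect is 6 ÷ 2 = 3 times that control, which we will give with its confidence interval. The figure will show all four genotypes. We will then take the gene forward as a likely regulator of AMPK phosphorylation, with RNAi-resistant rescue as the next experiment.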